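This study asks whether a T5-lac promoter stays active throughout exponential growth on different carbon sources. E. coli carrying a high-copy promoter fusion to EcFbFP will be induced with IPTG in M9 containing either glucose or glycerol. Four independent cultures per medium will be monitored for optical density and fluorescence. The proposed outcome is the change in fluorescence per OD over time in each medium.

EcFbFP is being strongly expressed in minimal medium, where its fluorescence/OD can decline under a constant promoter. Because the decline tends to be larger on glycerol, it could pass for the very carbon-source effect under investigation. Protein breakdown contributes, while insufficient flavin remains a hypothesis.

We will therefore make iLOV the preferred flavin reporter and include a GFP benchmark, keeping promoter, vector and host identical. All three constructs will be grown aerobically on both carbon sources.

Flavin reporters will be read at 450 nm excitation and 495 nm emission. We will subtract the fluorescence/OD of nonexpressing cells in each medium, which matters because iLOV is dim. Within each culture's log-linear growth interval, we will regress the logarithm of the corrected ratio on time.

A difference in slope will be assigned to the promoter only when GFP reproduces it. Any disagreement will prompt Western blots of equal biomass at three exponential-phase times. Weakening bands will suggest degradation or reduced synthesis, whereas constant bands with fading fluorescence will suggest incomplete flavin loading. Discordant reporters will be excluded from promoter conclusions.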